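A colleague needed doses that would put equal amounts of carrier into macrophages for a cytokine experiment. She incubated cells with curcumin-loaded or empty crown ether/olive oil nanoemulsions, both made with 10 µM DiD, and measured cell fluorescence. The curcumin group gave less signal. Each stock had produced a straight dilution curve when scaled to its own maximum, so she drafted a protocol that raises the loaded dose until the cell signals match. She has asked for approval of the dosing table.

The table should wait, because it assumes that both emulsions give equal signal per droplet. Curcumin can dim DiD when they share droplets, although it absorbs over 200 nm away. Her cells may already contain equal carrier, in which case raising the dose would create an imbalance and distort the cytokine comparison.

The straight curves offer no reassurance. Water leaves drug and dye together inside the droplets, and scaling each curve to its maximum erases the brightness difference.

She should take emulsions matched in oil, cosolvent and processing, resuspend them, and read triplicates from neat to 1:16 in twofold water dilutions. Using unscaled values at 644/665 nm and one gain, she should calculate R = (loaded − blank)/(empty − blank) at every dilution.

If R falls below 1 by more than independent batches vary, she should repeat the comparison with DiR at 750/780 nm. DiR appears largely unaffected by curcumin, though the evidence is slim. She can then set doses from uptake measured with a passing dye. Keeping DiD would require separate calibrations and a check that they hold inside cells, for example by fluorine NMR.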